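A protein blot of leukaemia cells can show many bands when probed with an antibody against a sugar-bearing lipid. One might predict a blank, but proteins probably carry similar sugars, and their acetylated sugar groups withstand electrophoresis and transfer.

Likewise, a detergent gel ought to strip DNA from the mildly fixed protein p53, since the fixative barely reacts with double-stranded DNA. Yet short labelled DNA travels with the protein in cold gels. Whether it is bonded or trapped is unknown. In both cases, a small detectable feature outlasts rough handling.

**Exercise**

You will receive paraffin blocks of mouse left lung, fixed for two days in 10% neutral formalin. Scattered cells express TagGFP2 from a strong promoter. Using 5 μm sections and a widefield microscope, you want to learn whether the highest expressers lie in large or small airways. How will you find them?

**Solution**

Once again, harsh processing precedes a measurement that needs only a remnant. Embedding takes the place of the gel, and TagGFP2 that of the sugar or DNA. Assuming total loss could cost two days of needless immunostaining.

The analogy cannot promise survival, but highly expressed TagGFP2 and mScarlet are known to be capable of it in lung. Melt the wax at about 60°C, clear twice in xylene for 3 minutes, rehydrate, and mount with DAPI, omitting retrieval. Accept cell-shaped green signal that clearly exceeds a reporter-negative control. Because other labs report mixed outcomes, verify one known positive by immunostaining the adjacent section, and do the same for any dim or blank sample.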